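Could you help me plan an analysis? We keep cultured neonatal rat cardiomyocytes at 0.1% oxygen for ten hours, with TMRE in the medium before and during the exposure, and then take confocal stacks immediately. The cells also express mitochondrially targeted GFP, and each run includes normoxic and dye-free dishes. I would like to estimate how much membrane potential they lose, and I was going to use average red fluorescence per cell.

First inspect the slices for bright puncta inside mitochondria. In hypoxic worm muscle, even wild type, TMRE also stains protein aggregates, which can raise averages and disguise depolarization. That may not apply to cardiomyocytes, so skip exclusion if puncta are absent.

Otherwise, build your mask from GFP, detect spots using fixed settings, and remove them with a margin of one resolution width. Compare background-subtracted medians of the remainder against same-day normoxic dishes, and tally puncta separately. Use an aggregate reporter to distinguish them from polarized fragments, and verify that FCCP collapses what remains.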